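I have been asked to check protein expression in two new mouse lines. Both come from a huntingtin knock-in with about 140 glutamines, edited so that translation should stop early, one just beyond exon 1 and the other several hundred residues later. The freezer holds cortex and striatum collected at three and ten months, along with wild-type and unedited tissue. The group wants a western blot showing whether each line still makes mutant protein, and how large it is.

My first thought is 1C2, given all those glutamines. But on direct blots at endogenous levels, it can miss exon 1-sized huntingtin, and I could wrongly call both lines nulls. I will use mEM48, which detects the soluble fragment as well as aggregates. I also need nitrocellulose, since PVDF can lose this fragment while retaining longer forms.

1. I will confirm that both alleles keep the mEM48 epitope, just after the proline-rich region of human exon 1.
2. I will start with the three-month tissue, because signal moves into aggregates with age, earliest in striatum.
3. I will sonicate in RIPA with protease inhibitors and load whole lysate on a 4-12% Tris-glycine gel.
4. Alongside, I will run wild type, unedited knock-in and an exon 1 transgenic with a similar repeat, which should be much stronger.
5. I will transfer everything to nitrocellulose, including the stacking region where aggregates stay.
6. I will try mEM48 at 1:50, then titrate against positive and wild-type lysates.

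I expect a band near 50 kDa, almost twice the calculated mass. On Tris-acetate it could sit near 100 kDa, so the transgenic lane is my guide. Mouse IgG heavy chain also runs at 50 kDa, which means my band must be absent from wild type. Edited animals should keep it while losing full-length mutant protein and the ladder of larger fragments.

Both lines may give the same band. Proteolysis or incomplete splicing can yield an exon 1-sized product, and the longer predicted protein may never appear. I need sequencing to establish each truncation site.

The evidence behind the antibody and membrane choices is limited, and results elsewhere are mixed. Before trusting a blank lane, I will test both antibodies and both membranes on replicate lanes of our own lysates.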